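A fly anatomist would reasonably assume that a marker for nerve outputs stays dark unless its genetic driver is present in the cell. But one such marker can leave stray green staining in part of the brain, possibly through expression without the driver, and it recurs convincingly from fly to fly.

Channel researchers make a similar bet on Y512A, a chloride channel variant whose slow gate is said never to shut. It shuts often, and those interruptions get blamed on a second, faster gate. In each field, a description of the tool has stood in for a measurement of its baseline.

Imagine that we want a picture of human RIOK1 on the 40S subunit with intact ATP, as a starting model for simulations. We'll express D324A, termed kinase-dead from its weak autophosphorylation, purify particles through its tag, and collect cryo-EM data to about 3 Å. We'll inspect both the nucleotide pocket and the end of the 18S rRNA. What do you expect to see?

Notice that we're relying on an impaired component to do nothing whatever. Impairment usually leaves something over, and a sensitive observation can be dominated by it. Our mutant is the gate that supposedly never moves, and its pocket needs only one reaction to change its contents. As with those flies, collecting more examples would just reproduce the effect. We could build ATP into the wrong state, then announce that the RNA had matured without catalysis.

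The analogies can't tell us what the pocket holds, but the structural evidence points to ADP and a phospho-aspartate, on subunits with mature RNA. D324A apparently splits ATP and fails to discharge the products, at a rate of splitting we don't know. A phosphate-release assay could overlook this. So fit both intact ATP and ADP plus the phosphorylated residue before naming the state. For an unsplit model, try stalled precursors with 1 mM non-hydrolysable AMP-PNP.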